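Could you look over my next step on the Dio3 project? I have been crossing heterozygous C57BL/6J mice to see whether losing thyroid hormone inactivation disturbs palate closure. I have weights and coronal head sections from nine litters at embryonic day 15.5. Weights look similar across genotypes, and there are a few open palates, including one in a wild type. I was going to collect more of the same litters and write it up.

Add wild-type × wild-type pregnancies to your next round, using colony mates matched for age and parity. Dio3 controls hormone exposure in the uterus and placenta, so your wild-type fetuses may themselves be delayed or malformed, which more intercross litters cannot establish. Score palates blind and plot them against weight. Compare nulls with wild-type littermates, then compare those littermates with offspring of wild-type parents, treating the dam as the replicate. Never merge the wild-type groups, and report both baselines if they differ. Repeat both crosses near term, because an open palate may simply be closing late.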